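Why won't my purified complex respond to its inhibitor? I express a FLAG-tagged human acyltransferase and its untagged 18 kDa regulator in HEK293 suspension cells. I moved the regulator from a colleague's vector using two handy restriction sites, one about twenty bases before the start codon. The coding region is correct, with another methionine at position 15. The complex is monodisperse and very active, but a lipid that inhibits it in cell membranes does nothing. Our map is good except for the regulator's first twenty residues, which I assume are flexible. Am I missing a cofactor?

Before hunting for a cofactor, find out whether those residues are in your protein. The bases carried over from the old vector may shift initiation to methionine 15. The shortened regulator could dominate the preparation, assemble normally and give an excellent map while having lost its regulatory function. Neither sequencing the coding region nor purifying through the enzyme's tag would reveal this.

1. Check for any other early in-frame methionines, and allow 0.11 kDa per residue lost. Starting at position 15 removes fourteen residues, or about 1.5 kDa, which is easy to overlook on a routine gel.
2. Remove the inherited bases. This is the most useful change. Choose another restriction site, or amplify with a forward primer containing only a clamp, the cloning site, a Kozak element and the beginning of the coding region.
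3. Leave the N-terminus untagged and keep residue two. Kozak optimization often changes it to alanine, which can itself impair inhibition.
4. Make a control that starts at methionine 15. Sequence both new plasmids from the promoter through the downstream junction.
5. Purify both complexes and run them beside your current preparation on a gel that resolves 1–2 kDa, such as a Tris-tricine gel. You want a single regulator band above the control. A doublet or a band level with the control suggests truncation, and the strongest band may be the wrong product. Settle doubts by mass spectrometry or N-terminal sequencing.
6. Measure specific activity and lipid dose response for the enzyme alone, the recloned complex and the truncated complex. If all three behave alike, investigate the construct before declaring regulation absent or collecting more images.

Your map cannot distinguish absent residues from mobile ones, and even an intact terminus can go unresolved when ligand binding is weak. Downstream initiation is a plausible explanation with little direct evidence, and many leaders do no harm. These comparisons will show whether yours matters.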